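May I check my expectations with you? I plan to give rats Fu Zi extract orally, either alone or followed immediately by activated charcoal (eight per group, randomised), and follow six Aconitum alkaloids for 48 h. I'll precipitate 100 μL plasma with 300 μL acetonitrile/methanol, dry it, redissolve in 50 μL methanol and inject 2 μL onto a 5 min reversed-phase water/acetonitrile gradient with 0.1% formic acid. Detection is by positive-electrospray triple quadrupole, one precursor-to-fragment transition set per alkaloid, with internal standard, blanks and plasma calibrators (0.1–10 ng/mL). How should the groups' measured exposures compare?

Let's start with whether the charcoal runs out. If we give roughly 1 g/kg, with a capacity of around 100 mg/g, we can bind far more than an alkaloid dose of perhaps 1 mg/kg. Other extract constituents compete, but much of that bulk is weakly adsorbed carbohydrate, so saturation is unlikely unless the extract greatly outweighs the charcoal. Binding takes minutes, while gastric emptying and absorption take tens of minutes or longer, so immediate charcoal should intercept much of the dose.

Could plasma compounds surviving precipitation masquerade as alkaloids in a five-minute run? To hide a fall from, say, 5 to 1 ng/mL, we would need background equivalent to several ng/mL, tens of times our lowest calibrator. It would have to match retention time, a precursor around m/z 574–646 and the fragment. That is unlikely, especially as abundant phospholipids generally elute later, and our plasma blanks would reveal it.

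Do we run out of signal? At 0.1 ng/mL, twofold concentration and a 2 μL injection deliver about 0.4 pg, which is plausible for these readily ionised amines. A tenfold reduction from a 1 ng/mL peak would nevertheless reach that limit, so counting unquantifiable samples as zero could exaggerate the effect without reversing it.

We should therefore expect clearly lower peaks and areas under the curve with charcoal, plausibly severalfold, though differing among the six alkaloids. We can proceed as planned, comparing areas over a common quantifiable interval and reporting bounds where charcoal samples fall below range.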